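A metabolic engineer would naturally assume that two helpful changes help more together. Yet two enzymes that each raise output when tethered to yeast fat droplets can do worse jointly than the better one alone, probably because they crowd each other off the surface.

Likewise, a protein's binding to a labelled DNA sequence can vanish from a gel when much unrelated DNA is added, possibly because sheer numbers let poor ligands tie up the protein. Both cases suggest too many users for one resource.

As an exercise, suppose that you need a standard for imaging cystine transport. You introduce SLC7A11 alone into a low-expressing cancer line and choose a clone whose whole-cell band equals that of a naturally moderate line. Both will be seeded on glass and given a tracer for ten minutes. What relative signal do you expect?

The solution starts by finding the resource. SLC7A11 reaches the membrane with SLC3A2, the counterpart of the droplet surface and the binding protein. Resident transporters correspond to the second enzyme and the unrelated DNA. The blot includes SLC7A11 that never arrives, so expect a weaker signal from the clone, which would inflate every sample scaled against it.

Even moderately expressed, transgenic SLC7A11 tends to transport less per unit of protein than the endogenous form. Competition is the likely but unproven explanation, and no correction factor is established. Prepare several expression levels, measure [14C]cystine uptake per cell beside the natural line in unstressed cultures, and adopt the clone that matches, expecting it to carry more SLC7A11.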